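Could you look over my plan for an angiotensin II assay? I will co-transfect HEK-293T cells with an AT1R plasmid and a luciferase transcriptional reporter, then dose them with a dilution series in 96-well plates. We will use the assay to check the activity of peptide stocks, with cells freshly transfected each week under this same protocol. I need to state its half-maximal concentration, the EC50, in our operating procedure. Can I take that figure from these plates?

Yes. The figure would mislead you if these plates were prototypes for a stable line. In this sensor, transient co-transfection gives an EC50 over a hundred times that of a selected pool with AT1R integrated, even with the reporter still transient. You would then integrate the receptor and measure the pool before amplifying or dropping the design, without relying on plasmid titration.

Your working assay, however, will always use freshly co-transfected cells, so the transient curve describes exactly what you will use. Run the full series, fit it and report that EC50.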